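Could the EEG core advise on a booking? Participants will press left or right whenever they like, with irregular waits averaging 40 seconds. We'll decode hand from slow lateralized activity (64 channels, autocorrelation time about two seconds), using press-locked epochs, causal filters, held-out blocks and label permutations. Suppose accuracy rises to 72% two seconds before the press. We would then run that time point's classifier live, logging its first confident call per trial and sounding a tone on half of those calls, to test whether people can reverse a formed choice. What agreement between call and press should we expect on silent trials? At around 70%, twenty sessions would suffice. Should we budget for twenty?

The 72% figure describes windows taken exactly two seconds before a press, selected with knowledge of when that press occurred. The live classifier will instead see every moment of a wait averaging 40 seconds, and most of those moments may contain no information about the eventual hand.

Causal filters prevent movement activity from leaking backward, held-out blocks guard against overfitting, and permutations establish chance performance. The offline result can therefore be entirely real. None of these safeguards, however, shows that lateralization twenty seconds before a press means what it does at two seconds.

With an autocorrelation time of about two seconds, each wait offers roughly ten to twenty effectively independent opportunities for background activity to cross the confidence threshold. Taking the first call favors these early crossings. If each of fifteen opportunities had a 10% chance of triggering, about 80% of trials would produce a call before the informative period. With those calls at chance and the rest 72% correct, agreement would be about 54%. A stricter threshold could help, but would discard trials, and it works only if preparation stands out from background fluctuations. A lasting hand bias could also make early calls informative, though accuracy that rises near the press gives little reason to count on one.

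Agreement is therefore likely to be much nearer 50% than 70%. If the tone's effect scales with the margin above chance, shrinking that margin from twenty points to four requires about 25 times as many trials. Interpretation suffers too, since a mismatch after a tone cannot demonstrate reversal when no choice had yet formed.

Twenty sessions should not be budgeted on this basis. Book only the initial decoding recordings, then replay their continuous held-out blocks through the exact first-call rule, with the threshold chosen on training data. If agreement is near 70% with enough calls preceding the press, book the twenty. If it is near chance, redesign the trigger before running any tone sessions.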